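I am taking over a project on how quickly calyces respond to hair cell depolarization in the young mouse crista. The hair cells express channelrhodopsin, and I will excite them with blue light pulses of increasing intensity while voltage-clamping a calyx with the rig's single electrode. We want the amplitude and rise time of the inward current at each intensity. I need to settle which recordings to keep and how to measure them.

Graded inward currents in a crista calyx remind me of a trap in paired recordings. There, a hair cell pipette can lose its seal and still evoke convincing calyx currents when stepped, probably because of the enormous current leaving its open tip. That is why a pair has to be judged by its presynaptic seal, capacity transients and voltage-gated currents.

My stimulus, though, is light, and the only pipette in the tissue is on the calyx. There is no hair cell seal to lose and no presynaptic electrode to pass that current, so this false response cannot arise.

Ordinary whole-cell standards will do. I will follow the calyx's holding current and series resistance, drop recordings that drift, and leave enough time between flashes for recovery. Interleaving the intensities will keep rundown from distorting the curve.

For each stable calyx, I will average the repeats, subtract the baseline before the flash, and plot peak current and 10–90% rise time against intensity, as planned.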